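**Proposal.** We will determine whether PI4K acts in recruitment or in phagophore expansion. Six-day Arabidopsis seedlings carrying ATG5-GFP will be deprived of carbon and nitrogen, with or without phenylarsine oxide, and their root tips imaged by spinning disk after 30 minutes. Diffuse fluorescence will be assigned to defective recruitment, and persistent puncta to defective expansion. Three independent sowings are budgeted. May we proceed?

**Review.** One branch of this decision rests on seeing nothing, with a method that needs two things to go right before it shows anything. Such methods blame the first when only the second has failed, and do so in every replicate. In mouse olfactory tracing, for example, tagged neurons can seem untagged in animal after animal because they barely display the reporter, possibly through silencing.

Here ATG5 must both reach membranes and build up into a bright focus. An early failure of expansion could prevent the latter, so both of your hypotheses can yield the image you assign to recruitment.

Indeed, this inhibitor disperses puncta while membrane-associated ATG5 rises. Stalled structures below the detection limit are the probable, unproven explanation. Please fractionate identically treated roots before naming the step. Include unstarved tissue, omit detergent, and centrifuge cleared homogenates at 137,000 × g for 20 minutes. Blot all fractions and the lysate for ATG12–ATG5 and ATG18, dividing each treated pellet's target/PIP2;7 ratio by the vehicle's. Measure ATG8–PE separately at 30 minutes, using a urea gel and an atg5 null to identify the band. Ratios near or above one, with less ATG8–PE, would support a block after membrane association and no later than lipidation.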